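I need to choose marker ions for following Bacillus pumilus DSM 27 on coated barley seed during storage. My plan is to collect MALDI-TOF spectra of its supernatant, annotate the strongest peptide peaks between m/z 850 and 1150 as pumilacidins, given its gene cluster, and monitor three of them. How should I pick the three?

Establish their identities first. DSM 27 shows no pumilacidin by MALDI-TOF, and its cluster may be inactive. Supernatants commonly give bacillibactin at m/z 883.4, 905.4 and 921.4, so your three markers could all be one mislabelled siderophore.

Culture a verified pumilacidin producer alongside your strain. At 24 and 72 hours, measure supernatants and cell surface extracts, where pumilacidins mainly appear. If only the producer shows them, record them as undetected in DSM 27 under those conditions. Choose your markers solely from peaks you have identified by fragmentation in DSM 27 itself.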